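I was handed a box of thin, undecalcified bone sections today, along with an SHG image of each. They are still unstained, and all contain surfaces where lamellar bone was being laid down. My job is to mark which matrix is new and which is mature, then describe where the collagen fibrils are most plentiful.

My first instinct is to read brightness as fibril density, but that would rank these regions backwards. SHG needs ordered molecules, and deep osteoid apparently has those before it has many fibrils. Mineral may also weaken the signal from mature bone. I should therefore expect the brighter band to be the younger, fibril-poor one.

What will tell me which region is which? I need a mineral map, and it must come from these same sections, since a band around 8 µm wide could shift between cuts. I will request backscattered electron images and line them up on osteocyte lacunae. Matching outer edges could push the osteoid onto the bone, because backscatter may not show osteoid at all. Wherever SHG borders the bone with little or no mineral, I will provisionally mark deep osteoid.

The fibril question needs its own measurement, so I will ask for transmission electron microscopy. Support for the brightness pattern is still slim, and attenuation is only a hypothesis. Once mapping is finished, I could probe it by decalcifying a section and reimaging.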